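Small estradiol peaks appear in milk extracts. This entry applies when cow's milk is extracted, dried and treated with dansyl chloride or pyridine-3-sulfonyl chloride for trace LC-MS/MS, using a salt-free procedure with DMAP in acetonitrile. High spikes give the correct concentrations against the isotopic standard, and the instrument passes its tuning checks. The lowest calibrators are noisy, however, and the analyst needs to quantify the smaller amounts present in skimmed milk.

Replace DMAP with quinuclidine free base dissolved in acetonitrile before adjusting anything else. Relative to conventional carbonate buffer, DMAP tends to forfeit about a third of the dansyl derivative and more than half of the pyridine-3-sulfonyl derivative. Quinuclidine should close that gap. It may help because it is a stronger base and deprotonates the phenol more readily, but the cause is unproven. High spikes still read correctly because the isotopic standard suffers the same loss as the analyte.

Make and verify the change in this order.

1. Combine the dried milk extract with the sulfonyl chloride and sufficient quinuclidine to neutralize the HCl generated. A reagent supplied as its hydrochloride needs a further equivalent.
2. Use 15 minutes at 60 °C initially. That suits dansylation, but treat it as provisional for pyridine-3-sulfonyl chloride.
3. Try several base concentrations and times on replicate spiked extracts, and settle on the plateau.
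4. Run the same quantity of estradiol with carbonate buffer, as a plateau says little about how much has reacted. If the source cannot tolerate salts, give both preparations the same desalting treatment.
5. Calculate percent relative yield as 100 times the quinuclidine product area divided by the carbonate product area. The target is about 100%. Always use uncorrected areas, because internal standard ratios conceal the shortfall.
6. Test for ion suppression by injecting a reaction blank during post-column infusion of ready-made derivative. A steady trace where the product elutes points toward conversion as the cause of any remaining deficit.
7. Switch the early flow containing the base to waste, and redetermine the quantification limit in milk.

Support for this fix is limited to relative yields for estradiol, so rely on your own benchmark and assay unreacted estradiol if completeness matters. Repeat the check for other analytes, bases or reagents. DMAP remains suitable with the activated aryl fluoride MPDNP-F, for example.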